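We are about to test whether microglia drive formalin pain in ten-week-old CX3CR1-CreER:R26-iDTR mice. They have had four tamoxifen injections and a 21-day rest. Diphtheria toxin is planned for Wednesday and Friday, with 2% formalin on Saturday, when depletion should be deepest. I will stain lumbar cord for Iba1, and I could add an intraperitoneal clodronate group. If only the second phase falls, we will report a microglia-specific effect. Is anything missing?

Give the formalin on Monday, three days after Friday's dose. Despite the 21-day rest, the toxin will remove resident macrophages from the dorsal root ganglia, and their absence could itself lessen pain on Saturday. They return faster than microglia do. Expect them to be depleted still on Sunday but at normal numbers on Monday, when the dorsal horn has yet to refill. Few data underpin this schedule, so check it with pilot counts before toxin and on days 2 to 4.

Next, widen your histology. Take lumbar ganglia for Iba1 and paw skin for F4/80, as well as cord, from the mice you test. Both peripheral tissues should match toxin-treated controls while spinal counts stay well down.

Base your claim on those sections. A fall confined to the second phase can also follow macrophage depletion with clodronate, so it doesn't identify the cell type. Nor would a clodronate group rescue a Saturday session, because intraperitoneal dosing can leave ganglion macrophages intact.

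Finally, avoid calling the effect spinal, since the toxin removes brain microglia as well.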